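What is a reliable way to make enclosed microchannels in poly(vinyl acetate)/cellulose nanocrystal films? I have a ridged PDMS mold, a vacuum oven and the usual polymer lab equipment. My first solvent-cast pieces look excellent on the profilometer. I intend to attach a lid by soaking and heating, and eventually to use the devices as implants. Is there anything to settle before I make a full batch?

Most people would peel those films and bond them straight away, but only about 25–50% of the depth survives. Embossing flat film is no answer, as it barely takes the pattern. Instead, press the cast film before it leaves the mold.

Dry the casting under vacuum at 60 °C for a week. Put it, mold and all, between PTFE sheets and press at 90 °C for an hour. No standard pressure exists, so find the lowest that carries test pieces through bonding. Cool and demold, and press the lid on its own slab too. Soak both overnight in 20 °C deionized water, align, and bond at 50 °C for 15 minutes.

For implants, aim for a width near 50 µm. The wet roof is so soft that even pressed 100 µm channels can stick shut.

Judge success from bonded cross-sections, then check that air pushed through a submerged device escapes only at the outlets. These settings apply to 15% nanocrystals by weight, and implant evidence is sparse, so verify them with your formulation.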